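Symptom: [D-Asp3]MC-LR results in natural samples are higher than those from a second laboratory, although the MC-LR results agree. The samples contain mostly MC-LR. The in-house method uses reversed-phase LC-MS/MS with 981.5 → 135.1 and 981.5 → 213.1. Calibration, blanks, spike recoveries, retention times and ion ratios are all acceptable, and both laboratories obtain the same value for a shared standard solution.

The likely cause is that other demethylated forms of MC-LR are being counted. Those missing a methyl from the Adda backbone, called dmAdda variants, have the same precursor and can coelute with [D-Asp3]MC-LR on C18. They still form 135.1 and 213.1, so the peak looks correct. With equal response, the relative error is their amount divided by the analyte amount. For example, isomers at 1% of MC-LR would add a quarter to an analyte at 4%.

1. Switch the quantifier to 981.5 → 539.3 and the qualifier to 375.2. This is the essential repair, since dmAdda variants give neither fragment. Include 599.4 for extra confirmation.
2. Add channels for 553.3, 361.2 and 585.3. They differ from the three analyte ions by 14 Da because the methyl is missing elsewhere. If they peak together under the analyte, dmAdda variants are indicated.
3. Establish the elution order on your column. [Dha7]MC-LR shares 539.3 and must be resolved. If you have no standard for it, take MC-LR as an approximate marker. The O-demethylated Adda isomer shares 375.2 but should emerge much earlier.
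4. Recalibrate with authentic [D-Asp3]MC-LR and redetermine the quantitation limits. If the weaker signals are inadequate, extend dwell times or concentrate the extracts.
5. Rerun the disputed samples, deriving one concentration each from 539.3, 375.2 and 135.1. Agreement of the first two, with a larger third, supports this diagnosis. If all three agree, look for another cause. Standards and spiked blanks cannot settle the question.
6. Issue the 539.3 value, and redescribe earlier 135.1 results as summed isomers.

The dmAdda assignments come from high-resolution fragmentation without authentic standards, and their prevalence is unclear, so verify the transitions on your own instrument. The repair makes little difference where [D-Asp3]MC-LR is abundant or only total microcystins are reported.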